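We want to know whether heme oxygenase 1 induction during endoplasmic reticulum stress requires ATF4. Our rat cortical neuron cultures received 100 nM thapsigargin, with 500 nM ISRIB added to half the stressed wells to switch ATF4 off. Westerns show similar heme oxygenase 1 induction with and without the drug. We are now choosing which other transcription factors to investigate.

These cells are neurons, so ISRIB may never have removed their ATF4. Phosphorylated eIF2α both represses general translation and favors ATF4 production. ISRIB suppresses ATF4 in HEK293 and neighboring non-neuronal cells, yet cortical neurons can retain it while partly recovering translation.

Let V, S, and D be a readout under vehicle, stress, and stress plus drug. Stress shifts it by S − V, and the drug undoes S − D. The fraction reversed is therefore R = (S − D)/(S − V).

If R for ATF4 is near zero, an ATF4-dependent target should persist just as an independent one would. Your blot cannot distinguish them.

Because lysates sum cell types, obtain R from background-subtracted nuclear ATF4 in MAP2-positive cells. Obtain another R from neuronal homopropargylglycine incorporation, where partial reversal demonstrates drug activity. Verify the stock in HEK293 cells. These checks matter because the evidence is narrow and differs between laboratories.

Then substitute 2 µM GSK2606414, a PERK inhibitor, confirm that ATF4 falls, and remeasure your target. PERK has other outputs, so establish dependence by ATF4 knockdown before pursuing other factors.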